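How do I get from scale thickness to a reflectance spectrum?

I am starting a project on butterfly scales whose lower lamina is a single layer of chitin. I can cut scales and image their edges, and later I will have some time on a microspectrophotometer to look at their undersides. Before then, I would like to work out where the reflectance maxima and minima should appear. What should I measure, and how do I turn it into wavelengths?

Best answer: Calculate the ideal thin-film spectrum, then move its peaks and troughs 40–80 nm toward the red. The equation alone gets the shape right, but laminae tend to reflect as though they were 20–25 nm thicker than their sections show.

1. Get a true edge view. Tilt the stage until the visible face of the lamina switches from upper to lower at your measurement site. Collect at least twelve readings across three scales, treating cover and ground scales separately.
2. Find the ideal maxima with λ = 2nd·cosθ/(m + ½). Here n is 1.56, d is thickness, θ is the angle inside the film and m is an integer. Average the spectrum over your thicknesses and illumination cone. A numerical aperture of 0.5 shortens peak wavelengths by about 2.5%.
3. Add the 40–80 nm and report that range. A 230 nm lamina gives 478 nm ideally and about 466 nm through that objective, so predict roughly 505–545 nm.
4. If you later fit thickness from spectra, subtract 20–25 nm to estimate what a section would show.
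5. Calibrate with sections and spectra paired across several thicknesses. Fit either a wavelength offset or a thickness offset, and test it on specimens excluded from the fit.

Nobody knows the cause. A 5° tilt conceals only about 1 nm, subtracting metal coating makes the mismatch worse, and fixing it through the index takes an implausible value near 1.75. A steady redward gap therefore does not by itself mean you cut badly. Erratic gaps or a wrong spectral shape do deserve investigation, and index-matched oil will expose any pigment.

Do not skip step 5, because experience in other labs is mixed. These figures come mainly from nymphalids on one setup, for 90–260 nm laminae at 400–700 nm. They are untested for multilayer or ridge reflectors and will not predict whole-wing color.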